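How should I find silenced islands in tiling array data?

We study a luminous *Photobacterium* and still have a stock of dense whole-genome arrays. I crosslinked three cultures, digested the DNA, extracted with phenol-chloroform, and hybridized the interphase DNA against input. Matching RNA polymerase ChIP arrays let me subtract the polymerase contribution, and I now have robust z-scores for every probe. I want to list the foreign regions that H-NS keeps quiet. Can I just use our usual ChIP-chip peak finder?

Best answer: A peak finder would see only half of what you need. Your probes report recovery at the interphase, and some protein-bound DNA is depleted there, whether you read it by array or by sequencing. In the related *Vibrio cholerae*, AT-rich foreign regions overlapping H-NS sites often score negative, while positive domains are GC-richer and enriched for metabolic genes. Both kinds are quiet, so a peak list can look convincing while missing much of your target.

1. Smooth the z-scores over 256 bp and 512 bp windows.
2. Seed a domain wherever the 512 bp track's median over at least 1,024 bp exceeds the 256 bp track's 90th percentile, or its 75th for loose calls. Extend while the median stays above threshold, stopping at zero crossings. These are starting settings, so check that each window holds several probes.
3. Multiply the scores by −1, recompute the thresholds, and call a second, separate set. This step matters most.
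4. Keep negative domains only if they are already depleted in interphase versus input. Polymerase subtraction can create troughs at heavily transcribed genes.
5. Require low polymerase occupancy, agreement among cultures, and adequate input signal from unique probes. Treat cross-hybridizing repeats as missing.
6. Before filtering on composition, compare each class with the remaining genome for AT content, mobile elements, and known binding sites, using permutations that preserve domain lengths.
7. Inspect the sign of any known silenced island. If you have an *hns* deletion, look for increased polymerase occupancy and transcripts within each wild-type domain, since only some may respond. A negative domain's score should rise if H-NS caused its depletion.

The negative set is your leading H-NS candidate, but retain both. The depletion mechanism is unproven, and the *Vibrio* assignment rests largely on ChIP-seq from another strain, so your calls need their own binding or deletion support.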